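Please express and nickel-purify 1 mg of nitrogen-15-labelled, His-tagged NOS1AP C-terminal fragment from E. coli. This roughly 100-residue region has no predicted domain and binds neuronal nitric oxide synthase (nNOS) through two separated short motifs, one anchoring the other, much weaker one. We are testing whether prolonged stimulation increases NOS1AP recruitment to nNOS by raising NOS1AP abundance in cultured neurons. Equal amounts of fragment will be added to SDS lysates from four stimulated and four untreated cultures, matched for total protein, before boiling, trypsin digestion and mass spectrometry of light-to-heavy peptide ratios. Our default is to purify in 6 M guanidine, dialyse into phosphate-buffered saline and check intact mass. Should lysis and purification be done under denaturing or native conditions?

The choice depends on what the fragment must still do when it reaches your lysates. Its two motifs would matter in a binding assay, where damage to the weaker one could go unnoticed. Here, however, it goes into SDS and is boiled and digested, so it only needs to supply the same peptides as endogenous NOS1AP. Neither folding nor affinity for nNOS enters that measurement.

Could it precipitate when the guanidine is removed? A 100-residue region with no predicted domain probably has little to refold, and 1 mg in a few millilitres is only a few tens of micromolar. You should need nanograms or less per sample, so even a substantial loss would leave plenty. Because all eight lysates receive equal amounts of the same soluble stock, an error in its concentration also cancels from the fold change.

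Proteolysis in E. coli is a more plausible problem for an unstructured fragment, and native lysis would give proteases more time to act. Guanidine stops them quickly while still allowing the His tag to bind nickel. It can precipitate SDS and inhibit trypsin, but dialysis followed by dilution into lysate leaves far too little for either, and it does not carbamylate proteins as urea can.

Your intact mass check should reveal both clipping and poor labelling, since full nitrogen-15 incorporation adds roughly 130 to 160 Da. A typical tryptic peptide will shift by ten or more daltons, comfortably separating heavy from light. Adding the standard before boiling and digestion lets it share subsequent losses, and denaturation should make the shared cleavage sites similarly accessible in the fragment and the full-length protein.

Native purification would therefore preserve nothing that this experiment uses. We should follow your default: lyse and purify under denaturing conditions in 6 M guanidine, dialyse into phosphate-buffered saline and check the intact mass.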